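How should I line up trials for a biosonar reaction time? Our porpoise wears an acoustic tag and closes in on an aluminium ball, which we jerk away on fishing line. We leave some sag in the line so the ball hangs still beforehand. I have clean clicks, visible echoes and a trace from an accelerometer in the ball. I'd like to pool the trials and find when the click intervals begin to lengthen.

Align them on the moment the ball's echo range turns from decreasing to increasing. Bandpass the tag audio at 100–250 kHz, take the Hilbert envelope, and display the stretch after each click as a column in decibels at that click's time. Convert delay to range by multiplying by half the sound speed. A brisk pull leaves a V in this echogram. Pick its point by hand, and drop trials with gradual or hidden turns.

The accelerometer onset looks crisper, but it marks the sag coming out and the ball spinning to face the pull, which hardly affect the echo. That head start can reach about a tenth of a second, comparable to the whole latency. Don't just subtract that figure, though. Measure the lead on your rig and confirm that echo strength and slope hold steady through it, because the idea that the animal misses this phase is only inferred from echoes.

Your accelerometer is still the right tool for stimulus strength. Remove gravity and take the RMS over the 500 ms following the first transient.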